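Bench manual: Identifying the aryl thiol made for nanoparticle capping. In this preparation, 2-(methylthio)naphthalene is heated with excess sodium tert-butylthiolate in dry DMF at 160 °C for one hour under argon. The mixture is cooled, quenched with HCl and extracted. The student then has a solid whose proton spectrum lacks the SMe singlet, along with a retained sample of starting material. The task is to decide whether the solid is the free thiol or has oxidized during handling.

Use the ordinary thiol-or-disulfide assignment for this product. The same reagent and temperature can turn a 2,2′-bis(methylthio)biaryl into a dibenzothiophene with loss of one sulfur, and with those substrates the sulfur count must come first. That closure involves two sulfur-bearing positions flanking a biaryl bond. This starting material has one methylthio group and no biaryl bond, so the concern does not apply.

1. Run a TLC against the retained starting material, working in the hood because of the odor. This shows whether you have one component or a mixture before you interpret any integrals.

2. Record a proton spectrum of a freshly prepared CDCl₃ solution, since thiols can oxidize on standing. Confirm that the methyl singlet near δ 2.5 is absent, which indicates that no starting material remains.

3. Look for an SH singlet near δ 3.6 and integrate it against the seven aromatic protons. A value close to one supports the free thiol, while a low value suggests partial oxidation or exchange.

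4. Add a drop of D₂O, shake, and record the spectrum again. An SH signal should fade, which distinguishes it from a nonexchanging impurity.

5. Obtain the usual mass spectrum to support the assignment. The neutral thiol is 160.035, which is 14.016 below the precursor, and its anion appears at m/z 159.027. The disulfide joins two molecules and has a neutral mass of 318.054. Read this alongside the NMR, because disulfides can form or cleave in the source.

6. If SH is weak or missing, treat a small portion with sodium borohydride, acidify cautiously and repeat the TLC and NMR. Recovery of the thiol indicates that the disulfide was present, and the batch can be reduced in the same way.

7. Label the confirmed thiol and keep it cold under inert gas, because air slowly converts it to the disulfide.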